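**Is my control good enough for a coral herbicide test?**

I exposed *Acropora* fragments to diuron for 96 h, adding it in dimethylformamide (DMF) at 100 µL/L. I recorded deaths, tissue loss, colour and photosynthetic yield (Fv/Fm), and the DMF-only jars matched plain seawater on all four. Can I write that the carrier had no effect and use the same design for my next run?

**Best answer:** Your control readings come from animals that spent four days in DMF and were then checked in four ways, all of which can miss solvent stress. In *Montipora digitata*, DMF can trigger ejection of mesenterial filaments, the digestive threads, below 100 µL/L, while your four measures can look normal at roughly fifteen times that dose. So write only that those endpoints showed no detectable difference.

Next time, leave the carrier out. Stir excess diuron in seawater, in glass, for at least 48 h at test temperature. Let it settle for an hour or more, then draw off the central 80% with a glass pipette, avoiding particles. Dilute this with seawater and measure the concentrations in fresh and aged solutions.

If you must keep DMF, aim for about 6 µL/L or less, equal across treatments. Score filament ejection and deep polyp retraction in both controls under a stereomicroscope. An excess in the DMF jars means possible confounding and calls for less solvent. The evidence comes from one *Montipora* clone and establishes no safe dose, so this scoring is how you check your *Acropora*.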